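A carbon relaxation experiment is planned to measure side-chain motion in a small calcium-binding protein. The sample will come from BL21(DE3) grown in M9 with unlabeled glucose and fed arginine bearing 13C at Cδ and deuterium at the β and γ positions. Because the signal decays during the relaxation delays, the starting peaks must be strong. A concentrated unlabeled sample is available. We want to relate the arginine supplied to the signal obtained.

Suppose the protein receives an amount L of labeled arginine and an amount U made by the cells. Its labeled fraction is approximately f = L/(L + U). A biomass budget assumes that feedback inhibition drives U to zero, and so predicts that 30–50 mg/L suffices.

That assumption fails at low doses, even with glucose and ammonium present. Empirically, f is sigmoidal in dose, staying low up to about 40 mg/L and exceeding 0.85 at 80–120 mg/L. Diversion to polyamines might explain this, but is unproven. Since signal is proportional to f, spreading scarce label through more medium can sharply weaken the peaks.

We therefore fix the concentration and solve for volume. With m milligrams of free arginine, the volume in liters is m/80, or m/100 to m/120 for margin. Divide a hydrochloride mass by 1.2 to obtain m. Convert a trifluoroacetate salt by cation exchange, eluting with dilute ammonia. Feed at an OD600 near 0.6, induce after 30 minutes, and harvest after about three hours at 37 °C.

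To measure f, record 1H–13C HSQC spectra of both samples. Peak height is proportional to 13C fraction times a factor covering concentration and scans. Methyl groups have natural abundance, 0.011, in both, so their mean labeled-to-reference height ratio, s, isolates that factor. For an arginine Cδ–Hδ peak, near 43.5 and 3.1 ppm, the ratio is R = s × f/0.011. Rearranging gives f = 0.011 × R/s.

Average across residues, excluding reference peaks near the noise. Deuteration moves the carbon shift by about −0.2 ppm and narrows lines, which can inflate the estimate.

The dose curve has limited support and labs disagree, so measure f yourself. With other strains, D2O, denser cultures or longer inductions, fit a sigmoid to small cultures spanning 40–160 mg/L and select the lowest concentration on its plateau.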